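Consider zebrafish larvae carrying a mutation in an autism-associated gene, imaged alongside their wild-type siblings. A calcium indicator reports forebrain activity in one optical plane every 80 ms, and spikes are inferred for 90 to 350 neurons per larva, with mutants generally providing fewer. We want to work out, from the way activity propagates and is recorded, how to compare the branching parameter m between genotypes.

Each frame multiplies expected activity by m, plus input, so regressing A(t+k) on A(t) gives slopes m^k. Randomly missing spikes merely rescales these to b·m^k, preserving m. Imaging instead sums a fixed subset into slow frames, so this argument fails and fitted m can fall, severely below roughly 100 neurons. Mutants could thus look falsely far from criticality.

Therefore, refit random subsets at several sizes and plot m against count. Choose one plateau count blind to genotype, exclude larvae below it, and compare averages over draws. Start from 125, a tentative figure your curves must confirm.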